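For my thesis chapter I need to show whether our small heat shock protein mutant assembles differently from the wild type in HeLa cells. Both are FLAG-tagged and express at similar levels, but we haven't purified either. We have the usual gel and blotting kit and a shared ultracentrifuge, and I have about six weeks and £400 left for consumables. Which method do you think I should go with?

I would use blue native PAGE of cell lysates followed by an anti-FLAG blot. It needs no purification, suits the size range of most small heat shock protein oligomers, and should cost roughly £250 to £300 for gels, buffers and markers if you already have the antibody. Check that the gels fit your tank before ordering.

1. Spend the first week or two on a pilot with wild type, mutant and untransfected cells. Lyse on ice in native sample buffer with 0.5 to 1% digitonin or a similarly mild detergent, plus protease and phosphatase inhibitors, since phosphorylation can change oligomer size.

2. Clear at about 16,000 g for 15 minutes at 4°C. Check the pellet and supernatant by SDS-PAGE, because an aggregating mutant could otherwise be thrown away unnoticed.

3. Load 10 to 20 µg on a 3 to 12% gel with native markers, adding Coomassie G-250 but no SDS or heat. Match lysate concentrations, as these oligomers can dissociate on dilution. Run cold at 150 V, changing to light blue cathode buffer a third of the way down.

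4. Transfer to PVDF, fix in 8% acetic acid, and remove excess dye with methanol before blocking.

5. Use weeks three and four for three independent repeats, comparing lane profiles normalised to total lane signal. Broad smears are normal.

Use the remaining time to confirm any shift on a 10 to 40% sucrose gradient, starting at about 150,000 g for 16 hours in a swinging bucket and blotting 12 to 15 fractions. Make this your main method if the protein sticks in the wells or the mutation changes charge and the gel shift is small. Size exclusion chromatography is a good substitute if you can borrow a Superose 6 column.

HeLa cells contain plenty of HSPB1, which may co-assemble with your protein, so probe for it if you can and describe your results as apparent complex sizes in cells.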